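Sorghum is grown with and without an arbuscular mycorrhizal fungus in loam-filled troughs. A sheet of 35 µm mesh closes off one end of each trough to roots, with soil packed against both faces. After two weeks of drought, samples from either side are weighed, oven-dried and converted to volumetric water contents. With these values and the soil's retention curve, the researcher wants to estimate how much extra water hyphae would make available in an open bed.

Water can leave the closed end through soil as well as hyphae, so begin with soil flow. For upward flow, Darcy's law gives q = K(Δh/Δz − 1), where Δh is lower minus upper matric head and Δz is their separation in the same units. Hence:

K = q/(Δh/Δz − 1).

Drying loam may pull away from mesh, adding a contact resistance R in series:

Δh − Δz = q(Δz/K_soil + R).

At equal flux, larger R requires a larger head difference, leaving the far side wetter. Hyphae that merely bypassed R would thus dry the compartment without outperforming undivided soil. A retention curve describes storage and can miss R.

To isolate it, pack replicate fungus-free cores 5 cm tall at trough density, half with horizontal mesh at mid-height. Saturate, fit tensiometers 1.25 cm above and below that plane, and log evaporation from the top, weighing twice daily. Roughly half the lost water originates below the plane, so q is half the evaporated volume per area and time. Compare Δh at similar q across the troughs' moisture range. If mesh changes nothing, no correction follows.

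Next convert each trough's root-side moisture to head, which accommodates colonized troughs being drier overall. Take this as the upper reading and convert the corresponding lower readings into water contents: M with mesh and N without. Flag extrapolation beyond the sensors' range.

Check that controls match M. For a colonized compartment with water content F, the apparent benefit at equal root-side moisture is then:

M − F = (M − N) + (N − F).

The first term comes from the apparatus. Only the second suggests additional benefit, and it must exceed uncertainty from replication, distance and drying rate. Simple subtraction counts both.

This assumes unchanged soil structure, whose benefits mesh can hide. Measure retention and conductivity in intact, mesh-free cores from both treatments, comparing at equal moisture and equal potential. Shrinkage and bridging remain inferences from little evidence, so each soil needs its own calibration.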